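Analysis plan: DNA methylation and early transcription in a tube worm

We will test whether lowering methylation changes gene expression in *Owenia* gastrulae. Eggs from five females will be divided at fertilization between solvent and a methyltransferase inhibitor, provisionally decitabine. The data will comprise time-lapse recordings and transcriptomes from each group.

Treatment success will be defined by measured methylation loss, because cytidine analogs damage these embryos while removing little. Decitabine reportedly blocks their first division.

We will first compare doses of several compounds against solvent, including zebularine and GSK-3484862, which remains unproven in annelids. Replicate pilot and final batches will undergo developmental scoring and shallow enzymatic methyl sequencing with conversion spike-ins, yielding absolute and relative loss.

Absent loss, we will revise the treatment. Loss with defects will require a second method. Given loss with normal development, we will proceed, powering the study for that reduction, however modest.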